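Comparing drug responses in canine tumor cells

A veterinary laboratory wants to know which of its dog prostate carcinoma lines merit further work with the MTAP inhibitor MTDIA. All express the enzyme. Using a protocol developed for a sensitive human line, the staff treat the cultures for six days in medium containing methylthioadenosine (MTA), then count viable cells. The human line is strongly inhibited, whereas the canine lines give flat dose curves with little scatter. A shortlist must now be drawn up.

All the canine lines should remain candidates until they have been treated for at least 12 days. A slow responder's IC50 can fall about a thousandfold over that period, ending in the nanomolar range. A compensatory rise in MTAP may explain the lag, although the evidence is only correlative. The human control confirms that the compound works, but cannot show how long other cells need.

Cross a wide inhibitor series, beginning near 1 nM, with 0, 10 and 20 µM MTA, including inhibitor-free controls at each level. Supplementation matters because cellular MTA escapes into the medium. Renew the medium and both compounds every 48 hours. On days 4, 8 and 12, count an aliquot and move the remainder into larger vessels.

After correcting for discarded cells, divide each treated count by its matching control. The absolute IC50 is the dose giving 0.5, and it is reported with its day and MTA concentration. Exclude only lines that stay flat throughout.

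This schedule rests on limited evidence from human cells. Establish the timing in dog cells by continuing until any falling IC50 stabilizes.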